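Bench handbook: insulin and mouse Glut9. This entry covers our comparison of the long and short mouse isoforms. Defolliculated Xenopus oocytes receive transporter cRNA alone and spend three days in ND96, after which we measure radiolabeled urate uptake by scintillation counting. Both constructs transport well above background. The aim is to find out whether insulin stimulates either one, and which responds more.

1. Make K⁺-free medium from 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. The 2 mM K⁺ in ND96 can hide large responses through the endogenous receptor and flip isoform rankings.
2. Rinse into this medium and stay in it for insulin pretreatment (50 nM to 1 μM, 30 minutes) and uptake (60 minutes, 25°C). Check linearity, since a plateau understates stimulation.
3. Keep a parallel ND96 arm. Each buffer needs untreated and water-injected oocytes because baselines move.
4. Subtract background, then report stimulated uptake both divided by and minus basal uptake. Unequal baseline shifts make ratios alone misleading.
5. Blot for phospho-Akt before trusting a negative, since signaling may have failed. Counter-anion-preloaded OAT10 and URAT1 provide positive and negative transport controls.
6. Test PI3K dependence with 50 μM LY294002, with and without insulin, because it also reduces basal transport.
7. State the buffer beside any ranking. This medium is unphysiological, so the order may differ in a mouse.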